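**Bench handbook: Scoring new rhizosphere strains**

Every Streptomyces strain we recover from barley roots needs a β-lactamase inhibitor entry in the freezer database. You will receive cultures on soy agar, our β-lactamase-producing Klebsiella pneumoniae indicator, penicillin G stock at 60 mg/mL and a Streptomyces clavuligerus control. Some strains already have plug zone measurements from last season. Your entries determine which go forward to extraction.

The customary test uses 6 µg/mL penicillin alone and trusts blanks whenever the control works. This can overlook weak producers, however impressive the control looks, probably because residual enzyme disposes of a small penicillin dose.

1. **Cut plugs on days 7–8.** Sample earlier and later too if possible, since production can be transient.
2. **Always test at 0, 6 and 60 µg/mL.** Mix 0, 10 or 100 µL of stock into 100 mL of agar. This step matters most, because extra penicillin can make partial inhibition visible. Include last season's negatives.
3. **Inspect the lawn and sterile plugs at 60.** Thin growth or clearing around blanks makes zones unreliable. This dose is provisional, so titrate if growth is uneven.
4. **Read the penicillin-free plate first.** Zones there signal antibiotics. Those requiring penicillin mark candidates, even if seen only at 60.
5. **Check methanol extracts for blocked nitrocefin hydrolysis.** Use cell-free indicator extract and a solvent control, because zones alone do not prove enzyme inhibition.
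6. **Enter blanks as "not detected."** Give medium, age and doses, since each affects detection.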